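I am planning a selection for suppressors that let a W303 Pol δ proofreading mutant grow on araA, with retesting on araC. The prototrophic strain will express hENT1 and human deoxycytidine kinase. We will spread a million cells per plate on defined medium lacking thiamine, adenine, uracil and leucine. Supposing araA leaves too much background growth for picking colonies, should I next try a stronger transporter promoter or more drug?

Both of your options deliver more of a compound that is harmless until the cell modifies it. When the modifying enzyme is the constraint, faster entry tends to buy little and much higher doses may be needed, and an enzyme that serves one precursor well may serve its relative badly.

Your strain depends on deoxycytidine kinase (DCK), which prefers araC to araA, and yeast's own adenosine kinase gives no useful sensitivity. The size of the araA shortfall in your design is unknown, but a lawn could simply consist of cells making too little active drug. Real suppressors would be lost in it, and you could spend weeks on promoters without uncovering them.

On your medium, insensitivity to these drugs comes mainly from the first phosphorylation, and the native transporters are adequate. I would replace hENT1 with human adenosine kinase (ADK), since ADK and DCK together sensitise W303 to both drugs. A single LEU2 construct works, with TEF1 driving ADK and ADH1 driving DCK. Keep the medium as it is, including the thiamine omission.

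Then titrate each drug, starting around 10–20 μM, and follow growth for five days. Look for a dose that stops the mutant at your plating density while sparing an engineered proofreading-proficient parent. Bring hENT1 back only if inhibition remains weak with both proteins confirmed. Blot your eventual candidates too, because losing kinase expression could pass for suppression.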